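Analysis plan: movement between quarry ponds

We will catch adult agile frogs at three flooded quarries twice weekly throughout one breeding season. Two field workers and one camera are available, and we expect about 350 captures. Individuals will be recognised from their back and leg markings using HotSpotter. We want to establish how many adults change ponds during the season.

Reliable matching depends chiefly on how the frog is presented. A blotted, seated animal hides its leg markings, and its skin relief casts shadows that create spurious features even in shade. Missed matches would conceal movements.

All frogs will therefore be rinsed and photographed during a brief immersion in a plain tub of shallow, clean water, which suppresses those shadows and surface gloss. One worker will hold the ankles and guide the legs gently backwards into the same slightly bent, untwisted pose. The other will photograph square to the back, under an umbrella and without flash. We will select the entire body and legs and orient every image alike.

Because support for this procedure comes from indoor work on a single population, we will check it locally. Verified recaptures will be queried against a season-sized database holding one true match each. For k = 1, 10 and 20, the false rejection rate will be the number of true matches ranked worse than k divided by the pairs queried. These rates will determine how many candidates we inspect before counting pond changes.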